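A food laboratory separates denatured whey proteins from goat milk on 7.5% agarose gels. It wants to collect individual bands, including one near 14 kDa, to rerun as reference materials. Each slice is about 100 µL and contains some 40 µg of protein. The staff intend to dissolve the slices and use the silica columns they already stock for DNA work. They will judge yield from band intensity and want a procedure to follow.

The final band contains only protein that has bound to the silica, stayed through the rinse and come off again. Therefore, recovery = fraction bound × fraction retained × fraction eluted, and each factor dictates part of the procedure.

The last factor appears to be the smallest when a DNA protocol is copied. Little protein escapes in the flow-through, yet little elutes, possibly because oxidation during melting creates crosslinked aggregates. Even 2% DTT in the eluent does not put this right. It follows that protection must come first, as about 1% fresh DTT or β-mercaptoethanol added before heating.

Binding depends on salt and dilution. Add 1.0 mL of 7.5 M NaI and 0.4 mL of 3.75 M NaCl to each slice, giving 5 M and 1 M in 1.5 mL. The agarose becomes 7.5% divided by 15, or 0.5%, and should not exceed 0.8%. Add 15 mg of DTT now. Bring the pH just below 5, which modestly helps proteins under about 25 kDa. Heat only until the gel disappears, then spin the solution through in portions.

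Retention depends on the rinse. Water and 70% ethanol remove protein, so use absolute ethanol.

Release also needs a solubilizing agent, because water or Tris alone fails after that rinse. Elute with 0.1% SDS in 20 mM Tris at pH 8. The product is reduced and denatured, so it cannot serve where activity or intact disulfides are required.

The oxidation explanation is unproven and the gain is not precisely known. To measure it, carry a known amount through with and without reductant, and compare equal proportions of input, desalted flow-through, rinse and eluate on SDS-PAGE against diluted input. Protein in the flow-through points to binding, so raise the salt or lower the pH. Protein that appears nowhere points to elution, so check the reductant.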